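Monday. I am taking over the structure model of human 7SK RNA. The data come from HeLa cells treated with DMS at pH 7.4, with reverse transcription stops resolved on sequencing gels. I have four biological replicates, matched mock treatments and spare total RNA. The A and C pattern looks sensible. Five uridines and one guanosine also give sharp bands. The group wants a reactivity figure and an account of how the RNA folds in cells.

What do I owe those six bands? Masking them at the outset would hide real observations. Drawing special folds around them would assume that every U is ordinary uridine, and I don't know that. Cells convert some to pseudouridine, which sequencing cannot distinguish and which may be more susceptible to DMS. The connection is only a correlation, and labs disagree about it, so I must check it in 7SK.

My plan is as follows.

1. I will list the U and G stops that beat the mock lanes across replicates and give them their own color in the figure.
2. I will fold using A and C. Only that input file gets missing values at G and U.
3. I will look up the five uridines in modification maps.
4. I will test them with the carbodiimide CMCT before writing about structure. About 30 micrograms of DMS-free total RNA goes into denaturing urea-bicine-EDTA, near pH 9, with 0.17 M CMCT for 10 minutes at 37 °C. I then precipitate it and hold it in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, at 37 °C for four hours. Only pseudouridine should keep its adduct.
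5. I will map stops next to a minus-CMCT lane. If G and U light up everywhere, I should redo the reversal. Strong natural stops get no call.

Double positives will be probable accessible pseudouridines, and CMCT-only sites will be probable shielded ones. For DMS-only sites I can discuss an unusual environment. Quiet uridines establish neither pairing nor lack of modification.

For extra support, I can probe an unmodified transcript beside cellular RNA, refolding both identically. Bands unique to the cellular sample would favor modification. Refolding cellular RNA alone won't decide it, since its pseudouridines stay put.

If the figure is due sooner, I will label the five as possible pseudouridines, with local environment as the competing explanation.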